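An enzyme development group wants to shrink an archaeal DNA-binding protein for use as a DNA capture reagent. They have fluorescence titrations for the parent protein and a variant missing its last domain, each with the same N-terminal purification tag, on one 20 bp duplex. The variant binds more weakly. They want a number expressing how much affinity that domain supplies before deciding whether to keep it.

The usual calculation is R = KD(variant)/KD(parent), which assumes that the shared tag cancels. That fails if the tag hinders one protein more.

Consider a simplified protein with two alternative binding modes. The domain supplies association constant A, and another surface supplies B. The parent has KD = 1/(A + B) and the variant has KD = 1/B, so R(untagged) = (A + B)/B.

Now let a tag reduce B to fB, with f between zero and one. Then R(tagged) = (A + fB)/(fB), and

Q = R(tagged)/R(untagged) = (A + fB)/[f(A + B)].

When A dominates, the parent barely notices the tag, yet the domain's apparent value is inflated by about 1/f. This shows that the error is possible, without showing how common it is.

To measure Q, titrate both proteins before and after tag removal and repurification. Longer DNA permits simultaneous contacts that this model omits, so use GC-matched 20, 40 and 60 bp duplexes at about 1 nM in one buffer. A Q differing from one beyond replicate error signals interference. Base the design on the untagged ratios across lengths.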